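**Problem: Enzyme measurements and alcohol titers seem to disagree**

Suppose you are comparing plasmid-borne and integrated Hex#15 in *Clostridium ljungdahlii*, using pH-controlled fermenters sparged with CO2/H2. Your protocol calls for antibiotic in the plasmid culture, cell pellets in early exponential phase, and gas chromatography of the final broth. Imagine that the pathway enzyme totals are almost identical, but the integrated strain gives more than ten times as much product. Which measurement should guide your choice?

Early enzyme totals can agree in these strains even when stationary-phase totals differ almost threefold. Expression declines in the plasmid strain and increases in the integrated one, so both of your measurements may be correct. Reanalyzing the same pellets cannot reveal that later change.

**Correct the sampling.** Repeat with side-by-side triplicates, harvesting in early exponential phase and at each strain's entry into stationary phase. Quantify the enzymes with peptide standards, in nanograms per microgram of soluble protein.

**Correct the conditions.** Hold gas supply and pH regime equal, and give both strains the antibiotic after confirming that both are resistant. Expect the integrated strain's product advantage to narrow to about five- to eightfold.

**Follow up a decline.** Calculate late abundance divided by early abundance. When this is well under one, look for plasmid loss or deletions, although the ratio alone establishes neither. It is also no reason to discard a strain.

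**Make the choice.** Let production level off in the matched run, and select the strain with the higher titer.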